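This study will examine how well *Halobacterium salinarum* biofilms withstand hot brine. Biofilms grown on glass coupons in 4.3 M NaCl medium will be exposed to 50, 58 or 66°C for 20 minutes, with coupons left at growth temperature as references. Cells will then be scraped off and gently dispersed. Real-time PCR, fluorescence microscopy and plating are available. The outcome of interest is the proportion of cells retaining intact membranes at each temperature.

**Rationale.** We will combine propidium monoazide (PMA) treatment with EDTA spheroplasting and an amplicon of approximately 580 bp. Direct treatment in medium would obscure extensive killing, because salt reduces PMA activity and the S-layer appears to limit access. Both elements are mandatory. Expected background is under 0.1% with the pair, but around 2% without EDTA and over 10% with a 100 bp amplicon.

**Preparation.** After aliquots are reserved for colony counts and live/dead staining, pellets will be gently taken up in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Sucrose makes this salinity tolerable, and salt will not be reduced further. EDTA will be added to 20 mM, the biofilm dose. Rounding will be verified in unheated cells after 10 minutes, with more EDTA added if rods remain.

**Measurement.** One of two 0.25 ml portions will receive 100 µM PMA. Both will spend 10 minutes in darkness with occasional mixing, followed by 40 minutes at 0.5 cm from 470 nm LEDs. The 24-well plate will be shaken gently on ice in a foil-lined box, and controls will guide any exposure adjustment. We will lyse 5 µl in 45 µl water by vortexing for one minute, then load 1 µl per 10 µl qPCR.

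**Estimation.** ΔCt is defined as Ct with PMA minus Ct without it. Provided amplification is efficient, the intact proportion will be estimated as 2^−(ΔCt − reference ΔCt). Acceptance requires a reference ΔCt near zero and at least 10 for cells held at 70°C for 10 minutes. Calibration mixtures will contain 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells. Small losses will be presented as ranges.

**Limitations.** Support for the procedure is confined to one strain. Spheroplasting could damage stressed survivors, while dead cells with sealed membranes will score as intact. The reserved aliquots will be used to look for both errors.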